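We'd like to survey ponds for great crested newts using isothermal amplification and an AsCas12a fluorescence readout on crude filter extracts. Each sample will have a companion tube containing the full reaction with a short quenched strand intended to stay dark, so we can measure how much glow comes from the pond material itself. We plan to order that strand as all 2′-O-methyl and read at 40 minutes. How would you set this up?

I would begin with locked nucleic acid (LNA) at every position of the companion strand. With LbCas12a in clean reactions, short reporters built entirely with 2′-O-methyl or phosphorothioate still get cleaved and light up, while all-LNA ones stay intact. Mixing LNA with DNA only slows the enzyme or shifts its cut. If your companion were cleaved, you would count real newt signal as pond background and could miss an occupied site.

That ranking isn't guaranteed for AsCas12a or crude extracts, and laboratories do not all report the same outcome, so qualify the strand before fieldwork.

1. Obtain all-LNA and plain DNA versions with identical labels.
2. Put each into complete detection mix, once with clean buffer and once with extract from a newt-free pond.
3. Split each mixture and add newt target to one half.
4. Read for two hours at your assay temperature.

Look for a target-driven rise with DNA and an LNA trace that stays at its target-free baseline. Once you see that in both buffer and extract, pack the LNA strand in your field kits.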